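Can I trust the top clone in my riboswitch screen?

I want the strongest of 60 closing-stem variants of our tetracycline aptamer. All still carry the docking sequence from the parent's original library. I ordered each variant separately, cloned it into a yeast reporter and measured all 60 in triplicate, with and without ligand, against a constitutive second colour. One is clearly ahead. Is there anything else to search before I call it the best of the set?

A screen can only rank the sequences that survive long enough to enter it. That matters when candidates come out of Capture-SELEX, where each RNA must first pair with an immobilised oligonucleotide. Molecules that use the docking sequence in their own structure get rinsed off, and an excellent regulator can go with them. Someone seeking maximum regulation from such a library has reason to select on a ligand column too and hunt through the late pools.

Your variants, though, were made individually, and you measured every one. Nothing had to hybridise to reach the assay, so the docking sequence excluded nobody. A column selection would have no missing member of the set to recover.

Go ahead with the ordinary ranking. Normalise the reporter to your second colour, and divide the value without tetracycline by the value with it. Retransform the top few, check dose response and specificity, and make sure the repressed signal is above background so the ratio is reliable. If your leader holds up, it is the best of the 60.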